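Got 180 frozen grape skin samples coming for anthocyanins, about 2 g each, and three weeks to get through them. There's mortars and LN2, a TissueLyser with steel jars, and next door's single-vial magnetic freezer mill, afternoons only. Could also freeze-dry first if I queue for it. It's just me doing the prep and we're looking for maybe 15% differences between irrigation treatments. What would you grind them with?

I'd use the TissueLyser with the steel jars chilled in liquid nitrogen. It grinds two samples at once, is available all day, and is more consistent than hand grinding. Around 20 samples a day finishes in nine working days, leaving time for extraction and repeats.

Chill the loaded, closed steel jars until boiling subsides, with no liquid nitrogen trapped inside. Start at 30 Hz for 30 to 60 seconds, rechilling and repeating if flakes remain. Grind each whole sample, weigh about 200 mg into a cold tube, and add acidified methanol before it thaws. Keep the rest dark at −80 °C. Cleaning and drying jars will set your pace, so borrow a second pair if possible.

For a 15% difference, these matter most:

- Randomise treatments across days, so drift can't mimic an irrigation effect.
- Trial five or six replicate extractions on spare skins, aiming for a CV around 5% or less.
- Run a pooled control powder with every batch.
- Measure dry matter on a subsample, since irrigation can change water content.

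Freeze-drying first is better if the queue is only a few days, as it simplifies weighing and gives dry weights directly, but do it for all samples or none. Use the freezer mill if the trial shows stubborn flakes, and keep mortars as the backup.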